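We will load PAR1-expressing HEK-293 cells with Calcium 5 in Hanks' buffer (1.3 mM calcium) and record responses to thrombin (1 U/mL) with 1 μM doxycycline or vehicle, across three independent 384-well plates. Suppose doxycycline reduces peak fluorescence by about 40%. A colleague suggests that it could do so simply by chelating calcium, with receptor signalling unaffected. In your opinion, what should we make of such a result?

The obvious reading is that doxycycline dampens the thrombin-evoked calcium response, and a 40% reduction reproduced across three independent plates would be a substantial effect.

Your colleague's alternative has a real chemical basis, because tetracyclines bind calcium. The question is whether there is enough drug. The buffer holds 1,300 μM calcium against 1 μM doxycycline, so even if every molecule bound two ions, free calcium would fall by only about 0.15%. The early PAR1 peak also comes mainly from IP3-driven release of intracellular stores, making it fairly insensitive to small changes outside. Chelation inside the cell fares no better. Doxycycline binds calcium weakly at the submicromolar to low micromolar concentrations reached in the cytosol, and would be competing with a much higher-affinity indicator and the cell's own buffers. Even severalfold accumulation would add little buffering.

Chelation therefore cannot account for a drop of this size. The straightforward reading holds: doxycycline reduces thrombin-evoked calcium signalling in these cells, although this assay does not locate the step at which it acts.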